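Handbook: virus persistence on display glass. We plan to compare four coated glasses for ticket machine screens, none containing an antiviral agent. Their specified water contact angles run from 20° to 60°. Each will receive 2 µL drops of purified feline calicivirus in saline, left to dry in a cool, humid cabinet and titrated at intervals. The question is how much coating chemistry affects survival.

Identical drops seem fair, but they spread unequally. Expect survival roughly five to ten times shorter at 20° than at 60°. Our bet is that thinner coverage explains some of that, with drying, chemistry or recovery as suspects for the rest.

1. Photograph footprints and report concentration × volume / wetted area, because this density sets survival on plain glass.
2. Test both extreme coatings with identical and density-matched drops, scaling concentration to footprint, to see whether the gap closes.
3. Measure recovery just after drying, since unrecovered virus looks inactivated.

Attribute a gap to drying or material only if it survives matching with equal recovery.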